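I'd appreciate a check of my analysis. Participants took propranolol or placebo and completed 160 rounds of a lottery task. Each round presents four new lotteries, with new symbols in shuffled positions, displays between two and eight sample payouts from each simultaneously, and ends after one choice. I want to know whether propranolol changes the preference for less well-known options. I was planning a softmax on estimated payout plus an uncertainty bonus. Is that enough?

Choices like these arise as people weigh what an option seems to pay against how little they know about it. When the same options return trial after trial, a third influence enters, because people repeat their recent selections. Those selections are also the least uncertain, so a drug's effect on repetition can mask its effect on uncertainty seeking. Such tasks need a decaying trace of past choices.

Your lotteries are new every round and are chosen from only once. None has a choice history, and its uncertainty is set by the samples you display. Shuffling also keeps any favourite button from lining up with uncertainty. Your planned model is appropriate.

Compute each lottery's posterior mean μ and standard deviation σ from its samples, then fit P(i) ∝ exp[β(μ_i + φσ_i)]. Estimate participants' parameters hierarchically, allowing propranolol to shift both β and φ, so that noisier choosing is distinguished from a changed preference. Check recovery on simulated data, and report the group shift in φ with its interval. Since rounds end after one choice, describe it as a change in preference for uncertainty.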